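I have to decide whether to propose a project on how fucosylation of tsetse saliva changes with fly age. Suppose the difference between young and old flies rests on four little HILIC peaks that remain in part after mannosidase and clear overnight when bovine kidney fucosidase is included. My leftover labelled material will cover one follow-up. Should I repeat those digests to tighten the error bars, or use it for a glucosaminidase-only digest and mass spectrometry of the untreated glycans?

The proposal depends on those four peaks containing fucose, and only the second option tests that. Tsetse saliva has minor glycans that terminate in GlcNAc, lack fucose and still clear in the two-enzyme digest. Repeating it could give me a very precise age difference in the wrong class of glycan. Each peak may be only a few percent or less, but together they would be my entire effect.

I'll give part of the leftovers from each age group β-N-acetylglucosaminidase alone and run untreated material alongside. Losing a peak there will tell me it has terminal GlcNAc. That still leaves room for fucose on the same molecule, so the untreated masses get the final say. I need to see whether each composition includes a 146 Da fucose residue, as well as its hexoses and 203 Da GlcNAc residues.

Then I'll recalculate both groups' totals, omitting any peak whose only claim to fucose is its disappearance. I'll build the proposal around fucosylation if the age difference survives that recount, and change its focus if it doesn't.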